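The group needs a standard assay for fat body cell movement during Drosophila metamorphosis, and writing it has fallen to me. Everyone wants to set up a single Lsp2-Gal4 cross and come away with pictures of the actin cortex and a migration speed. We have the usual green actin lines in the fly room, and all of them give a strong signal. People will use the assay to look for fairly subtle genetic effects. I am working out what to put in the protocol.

The decision that matters most is which line goes into that cross, and signal quality cannot make it for me. Utrophin-GFP slows these cells, probably by stabilizing actin enough to hinder their contractile waves. At least it announces itself with bundles, rings and a dense mesh. GMA-GFP worries me more, because it has a history in this tissue and disturbs speed without any of those warnings. I will specify LifeAct-GFP, which has no significant effect on speed in this setting.

Before anyone relies on it, I need to put bounds on its effect in our hands.

First, I need a way to follow cells without labelling actin. I will drive nuclear mCherry with Lsp2-Gal4, with LifeAct-GFP present in one genotype and absent from the other.

Second, I will age about 20 pupae of each to roughly 16 hours after puparium formation and take three-hour movies. Widefield at low magnification will do.

Third, I will fix the interval at 90 seconds and compare like regions. Head and thorax should run near 3 µm/min and abdomen near 2.3. Nobody should mix in five-minute movies, which yield lower speeds.

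Fourth, I will project the stacks, run automatic nuclear tracking, keep tracks spanning at least 90 minutes and mend errors by hand.

Fifth, I will convert tracks to speeds as distance along the path over duration, then average by pupa. Bias equals the LifeAct mean over the control mean, minus one. I want its confidence interval, calculated across pupae, comfortably clear of the 15% changes people hope to find.

Sixth, I will book the confocal for 20-minute recordings, one frame every 30 seconds, choosing cells that travel mostly horizontally. Normal means about two waves per cell, strongest at the rear, and a patchy meshwork that keeps moving.

The line has to pass on both speed and dynamics. The evidence for LifeAct is narrow and expression level could matter, so the protocol will require repeating all this whenever someone swaps tissue, driver, insertion or fluorophore.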